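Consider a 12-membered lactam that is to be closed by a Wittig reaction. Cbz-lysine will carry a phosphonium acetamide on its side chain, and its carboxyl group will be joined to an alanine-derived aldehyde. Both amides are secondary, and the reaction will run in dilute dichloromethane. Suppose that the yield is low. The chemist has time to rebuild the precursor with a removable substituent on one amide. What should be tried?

The two candidate sites differ in their distance from the electrophile. A substituent in mid-chain looks like the natural hinge, but wherever a hinge adjoins the atom under attack, its bulk may hinder bonding more than its bend assists it.

The mid-chain amide in this case is attached to the aldehyde's α-carbon. In the related phosphonate closure, 2,4-dimethoxybenzyl (Dmb) at that position can suppress ring formation completely, probably by shielding the carbonyl. A Wittig closure may suffer likewise, and trying that site alone could wrongly discredit amide substitution.

The phosphonate closure works well with Dmb on the lysine ε-nitrogen, so begin there. Reductively aminate Nα-Cbz-lysine with 1.3 equivalents of 2,4-dimethoxybenzaldehyde and NaBH₃CN before acylating that nitrogen. Because a phosphonium ylide has steric demands of its own, the benefit needs checking. Run small closures of the ε-substituted, centrally substituted and unsubstituted precursors under identical conditions, confirm the monomer by mass spectrometry, and scale up the best.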